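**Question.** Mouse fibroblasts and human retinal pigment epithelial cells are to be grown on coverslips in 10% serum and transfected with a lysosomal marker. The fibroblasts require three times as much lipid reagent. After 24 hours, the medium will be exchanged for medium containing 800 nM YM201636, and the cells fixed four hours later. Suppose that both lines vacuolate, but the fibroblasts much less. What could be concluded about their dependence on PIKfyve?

**Model answer.** The comparison assumes that equal additions give equal exposures, although the cultures have had different chemical pretreatments. One exchange leaves some of a pretreatment behind. If that interferes with the test compound, the cultures receive different effective doses.

YM201636 has been observed to precipitate readily with various transfection reagents. The mechanism and extent are unknown, so in these cultures it is a suspicion. The fibroblasts, given more reagent, might retain less dissolved inhibitor and be wrongly judged less dependent on PIKfyve. Vacuoles in both lines establish only that some drug is active: in HeLa cells, even 100 nM has mild effects. No conclusion about dependence is yet justified.

Both lines and all controls should be washed at least three times with warm, drug-free complete medium, about 2 mL each time for a 35 mm dish, before receiving inhibitor in fresh medium. Before fixation, the live cultures should be examined for crystals alongside transfected vehicle controls. Within each line, mock-transfected and untransfected cells should vacuolate equally if delivery is unaffected. Precipitate or a weaker mock response calls for further washing, after which dose and timing should be established for each line.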